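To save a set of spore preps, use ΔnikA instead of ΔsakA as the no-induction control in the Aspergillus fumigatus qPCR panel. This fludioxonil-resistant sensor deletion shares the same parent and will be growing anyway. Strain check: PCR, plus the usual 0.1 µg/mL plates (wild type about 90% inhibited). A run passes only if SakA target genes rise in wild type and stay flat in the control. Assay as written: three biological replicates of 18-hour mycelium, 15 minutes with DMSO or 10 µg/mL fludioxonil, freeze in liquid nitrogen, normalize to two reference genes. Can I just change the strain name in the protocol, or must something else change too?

Your plates register whether a strain grows over days on 0.1 µg/mL fludioxonil. The qPCR registers transcript levels after 15 minutes at 10 µg/mL, and you need the control to show no SakA-driven response under that treatment. With ΔsakA, the connection is direct, because the kinase is absent. With ΔnikA, the kinase is still there, so flat targets require that every route from the drug to SakA pass through NikA, at a hundred times the plate dose.

Some of that reasoning is sound. NikA is central to fludioxonil toxicity, and losing it should remove the main drug signal. The shared parent takes care of background differences, and PCR establishes the deletion. A shifted baseline would be tolerable, since each strain is compared with its own DMSO sample, which also accounts for solvent and handling.

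What remains unshown is that resistance means silence. SakA receives several stress inputs, and a dose far above that needed to inhibit growth could activate it through membrane or oxidative stress without NikA. A strain can mount that brief response and still grow perfectly well, so even resistance on plates at 10 µg/mL would not settle it. This is a risk, not a certainty, but if it happens, your pass rule will reject good runs while both strain checks look fine.

Simply dropping to 0.1 µg/mL makes a different assumption, that a dose which inhibits colonies will clearly induce transcripts in established mycelium within 15 minutes. You can test both assumptions together using strains you are already growing.

Before changing the name, run one pilot with wild type and ΔnikA, splitting each of three replicates among DMSO and 0.1, 1 and 10 µg/mL. If ΔnikA stays flat at 10 while wild type rises, change only the name. If it responds at 10, adopt a lower dose at which wild type clearly rises and ΔnikA stays flat, and change both strain and dose in the protocol. If no dose separates them, keep ΔsakA.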